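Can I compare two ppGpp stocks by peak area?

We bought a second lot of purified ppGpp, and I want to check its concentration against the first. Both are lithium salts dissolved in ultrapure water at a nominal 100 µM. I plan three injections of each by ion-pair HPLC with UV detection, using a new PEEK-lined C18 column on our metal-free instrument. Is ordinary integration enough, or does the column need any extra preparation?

Ordinary integration is enough. ppGpp becomes troublesome when a column has received dozens of bacterial extracts, which probably deposit divalent metals and split its peak. That is when regular EDTA washing earns its place. You are putting six clean injections through an unused column and a metal-free flow path, so there is no such buildup to remove.

Condition with the ion-pair mobile phase until retention is steady, run a blank, and alternate the lots. Provided the response is linear, the ratio of their mean areas gives the ratio of their concentrations.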